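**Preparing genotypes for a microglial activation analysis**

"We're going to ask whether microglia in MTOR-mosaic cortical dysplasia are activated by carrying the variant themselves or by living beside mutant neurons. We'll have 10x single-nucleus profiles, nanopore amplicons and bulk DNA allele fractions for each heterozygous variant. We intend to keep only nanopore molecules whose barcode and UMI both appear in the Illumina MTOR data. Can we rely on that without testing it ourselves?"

**Answer.** No. Barcode-only calling can give severalfold more mutant nuclei than bulk DNA predicts, and adding a UMI match has not been shown to remove that excess. Your question also turns on whether microglia carry the variant at all, which labs dispute.

**Procedure.**

1. Genotype the barcode-only and UMI-matched reads separately for every specimen.
2. Compare each mutant fraction with 2 × VAF × mean(1 − 0.5^n). VAF is the bulk allele fraction, n is each genotyped nucleus's UMI count at the site, and the alleles are assumed equally expressed.
3. If either is several times too high, require more read and UMI support. If the UMI-matched set is high, also remeasure VAF and run verified variant-free material. Microglia cannot serve as that control.
4. Identify carrier types from UMI-matched calls, leaving microglia unresolved if few are genotyped.
5. If mutant microglia remain, test microglial DNA, ideally in single nuclei, since sorted pools can contain other cell types. Use that result to decide whether to compare activation by microglial genotype.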